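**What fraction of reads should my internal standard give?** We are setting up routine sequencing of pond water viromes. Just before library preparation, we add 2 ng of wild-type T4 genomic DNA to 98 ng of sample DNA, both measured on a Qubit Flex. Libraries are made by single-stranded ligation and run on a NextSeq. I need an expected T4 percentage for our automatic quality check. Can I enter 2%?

Dividing spike mass by total mass is the usual calculation, but it assumes that Qubit responds equally to both DNAs. T4's cytosines are hydroxymethylated and glucosylated, which apparently cuts its reading to about a third. Your 2 ng is probably nearer 6 ng, and single-stranded ligation recovers it well enough that a 2% target could fail good libraries.

Use this formula, with the Qubit masses:

Expected fraction = k × spike / (k × spike + sample).

Starting with k = 3 gives 6/104, or **about 6%**, assuming the pond DNA is mostly ordinary.

To obtain your own k, clean the T4 stock of RNA and free nucleotides, then divide its absorbance concentration by its Qubit concentration. Divide that ratio by the same ratio for clean, unmodified DNA. Alternatively, dose the standard by absorbance and drop the factor.

Allow a generous tolerance until you have your own control runs. The factor rests on limited evidence, and a modest library penalty may pull T4 below the prediction. Do not carry this target over to multiple displacement amplification, where T4 can all but vanish.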